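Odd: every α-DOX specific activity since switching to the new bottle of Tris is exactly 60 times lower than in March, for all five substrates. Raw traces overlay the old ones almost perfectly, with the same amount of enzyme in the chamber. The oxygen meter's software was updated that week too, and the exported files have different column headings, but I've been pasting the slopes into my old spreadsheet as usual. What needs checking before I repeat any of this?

Check the time units in the new export. Almost certainly the software now reports slopes per second, while your spreadsheet still expects them per minute. That gives exactly 60-fold lower values for every substrate, and the overlapping raw traces show that the enzyme and the new Tris are fine.

1. Compare the column headings in a March file and a new one, looking for a change such as µM/min to µM/s. Check the oxygen units too, and that you are still copying the right column.
2. Work out one new slope by hand from the linear part of the trace. For example, a fall of 30 µM over one minute is 30 µM/min, so an exported value of 0.5 confirms that it is per second.
3. If the headings are unclear, export a copy of a March run through the updated software and paste its slope into your spreadsheet. It should now give a result 60 times lower than it did originally.
4. If the slopes really are per minute, look for a division by 60 in the spreadsheet, or a mismatch in the activity units being compared.

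Once confirmed, either set the export back to per minute or multiply the new slopes by 60 in a separate, labelled column, leaving the original values intact. Recalculate everything exported since the update, including blanks, and take care over any calculation that combines an old blank with a new rate.

You shouldn't need to repeat any experiments. Add a units cell beside the pasted slopes, and tell anyone else who uses the meter, since their rates may have changed the same way.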